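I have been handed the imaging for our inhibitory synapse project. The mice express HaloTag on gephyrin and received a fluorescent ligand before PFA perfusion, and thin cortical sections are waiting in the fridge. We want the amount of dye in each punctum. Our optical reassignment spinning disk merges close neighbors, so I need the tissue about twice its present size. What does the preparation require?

My dye stays only if gephyrin stays, so customary SDS heating or digestion could cost me signal. Doubling needs neither. I'll anchor lightly (0.033 mg/ml acryloyl-X, one hour), polymerize in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, then go straight into three one-hour washes in pure water. Intact tissue in this gel stops near twofold without cracking, so PBS would merely sacrifice resolution. Since other labs have mixed results in water, I'll try one section first, checking landmark distances, damage and background-subtracted fluorescence summed over matched regions.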